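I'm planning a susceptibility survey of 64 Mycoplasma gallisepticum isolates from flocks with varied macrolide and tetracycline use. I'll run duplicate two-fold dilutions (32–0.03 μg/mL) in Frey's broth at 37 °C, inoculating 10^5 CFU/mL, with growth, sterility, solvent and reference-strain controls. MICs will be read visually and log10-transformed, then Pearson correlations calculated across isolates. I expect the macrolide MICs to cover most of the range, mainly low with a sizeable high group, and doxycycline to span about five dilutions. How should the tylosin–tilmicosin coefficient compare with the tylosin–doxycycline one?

Tylosin and tilmicosin are closely related 16-membered macrolides that bind overlapping sites on the 50S ribosomal subunit. Resistance in M. gallisepticum comes mainly from 23S rRNA mutations around positions 2058 and 2059, which tend to raise both MICs, although not always equally. Doxycycline binds the 30S subunit and is unaffected by those changes.

Doxycycline's narrower spread could affect the comparison, because a reading error of one dilution matters more across five dilutions than across eleven. That will weaken its correlation somewhat, but it pushes in the same direction as the biology and cannot plausibly account for the shared high and low macrolide groups.

The tylosin–tilmicosin coefficient should therefore be strongly positive and clearly the larger of the two. Isolates will fall mainly into a low–low and a high–high cluster, with tilmicosin often rising further. Tylosin–doxycycline should be weak to moderate, and may be positive because flocks exposed to both classes can select for reduced susceptibility to each, without any common resistance mechanism.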